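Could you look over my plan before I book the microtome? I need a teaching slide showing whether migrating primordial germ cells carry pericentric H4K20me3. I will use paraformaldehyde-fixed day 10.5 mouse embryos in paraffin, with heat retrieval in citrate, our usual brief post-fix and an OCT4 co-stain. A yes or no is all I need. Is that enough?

Routine fixation is the usual choice, and its weakness shows at day 11.5, when germ cells seem to lose this mark despite retaining a reduced amount. At that age you would compare the brief post-fix with 30 minutes at 37 °C and check nuclear spreads. Your embryos are day 10.5, however, when H4K20me3 is visible without extended fixation. Paraffin with citrate retrieval also suits this mark. Stain as you propose, find the OCT4-positive nuclei and look for signal over their DAPI-dense regions. Book the microtome and keep your protocol.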